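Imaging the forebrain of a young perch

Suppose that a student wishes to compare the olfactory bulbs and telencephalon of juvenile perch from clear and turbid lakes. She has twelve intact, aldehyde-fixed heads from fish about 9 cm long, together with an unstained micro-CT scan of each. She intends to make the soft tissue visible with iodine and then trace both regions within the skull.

She should remove both lenses before staining. Left in place, they absorb iodine heavily and harden the X-ray beam, casting dark bands that can cross the forebrain. Unstained scans give no warning of this.

Each lens is lifted out through a small incision at the corneal margin, after its suspensory ligament and muscle have been cut. The eye cup remains in its socket to protect the optic nerve and brain.

The skull can stay closed. Aqueous 1% iodine and 2% potassium iodide (w/v), replaced daily, reaches a brain this small within days.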